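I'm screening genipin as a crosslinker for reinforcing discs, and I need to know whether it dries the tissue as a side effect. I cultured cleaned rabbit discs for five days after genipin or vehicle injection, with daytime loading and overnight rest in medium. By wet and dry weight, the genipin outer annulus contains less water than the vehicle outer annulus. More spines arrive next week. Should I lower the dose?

First establish which group changed. Control annulus can swell in medium, making normally hydrated treated tissue look dry. Reports conflict, so check this in your rabbits.

Randomize each new spine's discs among genipin, vehicle and immediate day 0 sampling, with identical washing. Compare outer annulus water content across all three within animals. Genipin values below day 0 support drying, though control swelling may widen the gap. If vehicle values rise while the interval for genipin minus day 0 stays within a prechosen margin, the gap gives no reason to blame the dose for dehydration.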